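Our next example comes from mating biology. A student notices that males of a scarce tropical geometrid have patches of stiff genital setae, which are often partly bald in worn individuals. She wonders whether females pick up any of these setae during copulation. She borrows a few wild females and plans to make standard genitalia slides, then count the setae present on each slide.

Making the slides could erase her answer. Limited evidence from Mimallonidae indicates that extending a female's terminal segments can nearly empty pouches of apparently male-derived setae. A low count might therefore reflect the dissection. She should examine and photograph each softened abdomen with its tip still tucked in, ahead of any brushing or washing. Then she should extend it slowly, catch what escapes, and take matching photographs to reveal losses. If the saved setae resemble the male's detachable ones, transfer is plausible. An empty pouch would not establish virginity.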